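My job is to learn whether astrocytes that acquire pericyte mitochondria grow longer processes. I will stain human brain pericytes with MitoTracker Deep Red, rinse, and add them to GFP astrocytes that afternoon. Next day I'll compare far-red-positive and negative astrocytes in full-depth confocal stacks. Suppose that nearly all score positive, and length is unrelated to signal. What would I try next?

The obvious suspect is pericytes lying over astrocytes, but full-depth stacks let me tell above from inside.

I am less sure that the marker stays with the thing marked. Once the two separate, any place that collects marker looks like a destination. In PET cell tracking, radioactive metal from dying cells lodges in bone and exaggerates how many cells went there.

My pericytes will go on shedding dye after rinsing, and native astrocyte mitochondria will collect it. My positive group would be padded with cells that acquired nothing, burying any real effect on length.

So I would next give the donors a day's washout. I'll stain, rinse with PBS, wash five times with medium, and leave them attached in dye-free medium for 24 hours. At harvest I'll rinse again and wash the pellet twice. Before measuring processes, I'll check that filtered medium, conditioned by these donors for the full assay time, leaves astrocytes unstained.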